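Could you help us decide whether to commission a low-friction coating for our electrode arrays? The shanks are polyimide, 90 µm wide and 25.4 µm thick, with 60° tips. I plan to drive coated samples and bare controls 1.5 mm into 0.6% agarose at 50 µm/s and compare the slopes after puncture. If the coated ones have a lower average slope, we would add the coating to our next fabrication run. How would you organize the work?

Settle the tip first, because it could swamp your coating comparison. At your thickness, a 60° tip gives either a straight crack or a conical one. Straight cracks run at nearly constant force. Cones bring less penetration and a climbing force, which for flat ends reaches about ten times that on a sharp tip. A few extra cones among the controls could make a useless coating look valuable.

1. Make coated and bare samples with 30° tips at your present thickness. Anything from 15° to 45° favors straight cracks. Keep some 60° shanks for reference.
2. Record several insertions and withdrawals for each group, always in fresh gel at your planned travel and speed. Laboratories have reached differing results, so you need this baseline from your own equipment.
3. Repeat while filming with DiI at 2 mg/mL in ethanol, which stains cracks within seconds. Use the images only if forces agree with the undyed runs.
4. Note crack shape and actual penetration for every filmed run. If cones persist, sharpen or thin the tip, watching for buckling as you go thinner.
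5. Examine the withdrawals. A sustained pull is friction or adhesion, since compressed gel ahead would push the shank outward. A weak pull leaves friction during insertion an open question.
6. Where the pull is substantial, or force rises without cones, try lubricating the bare shanks and image again. Friction deserves this test, as lubrication can cut a silicon probe's peak force about eightfold.
7. Compare coated and bare runs with the same crack shape, and report separately how often each makes cones. A surface treatment might change the crack itself, and the pictures cannot say what carries the load.
8. If the arrays are meant for brain or greater depths, repeat the comparison there, because this pattern is established for short insertions in agarose.

Put the sharper tip into the next run once you have confirmed straight cracks. Commission the coating if it still gives a useful force reduction with that tip under your working conditions.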